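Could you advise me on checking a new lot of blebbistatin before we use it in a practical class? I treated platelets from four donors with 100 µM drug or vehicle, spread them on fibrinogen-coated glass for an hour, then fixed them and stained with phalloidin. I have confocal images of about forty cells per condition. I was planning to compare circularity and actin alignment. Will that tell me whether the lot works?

These images arise as myosin pulls actin into aligned bundles and helps shape the cell edge. A little activity apparently suffices, so at a few micromolar blebbistatin, shape stays normal and you would need super-resolution measurements of molecular packing. Your 100 µM dose should inhibit myosin almost completely, so confocal morphology is sufficient.

Go ahead and measure circularity and alignment blind, then compare treated and vehicle summaries within each donor. An active lot should give irregular outlines, poorer alignment and more actin nodules. Spread area can remain unchanged even at this dose.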